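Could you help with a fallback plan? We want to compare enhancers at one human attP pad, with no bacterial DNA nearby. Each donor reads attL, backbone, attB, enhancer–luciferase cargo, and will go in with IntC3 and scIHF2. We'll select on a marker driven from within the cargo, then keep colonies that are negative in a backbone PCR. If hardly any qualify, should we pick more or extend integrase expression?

Your scheme asks one enzyme to perform two reactions in a set order, with nothing to enforce that order. Where a site meant for the first reaction can also react directly with the final target, the first step can simply be skipped. You are counting on attL and attB to shed the backbone before anything enters the pad. If attL meets the pad instead, targeted colonies will contain backbone, and your filter will throw them out with the random integrants.

With IntC3, this is the product you are most likely to recover. Genomic attP joins attL in preference to attB, and the plasmid goes in entire. The evidence is narrow and the cause unknown, so I wouldn't rely on more colonies or longer expression to get round it.

Keep the backbone-positive colonies and test them against this order: upstream pad sequence, attP, backbone, unused attB, cargo, attL, downstream pad sequence. Use one primer pair from the upstream pad sequence to the backbone, and another from the cargo's far end to the downstream pad sequence. Screen alongside for attB entry and for a backbone-free circle, then subclone and sequence both junctions.

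Since you need the bacterial DNA gone, make its removal a separate step, and build that in now. Flank the backbone with directly repeated loxP or FRT sites, choosing a kind absent from the pad. Express Cre or Flp in verified single-copy clones, subclone again, and confirm both the loss of backbone and the sequence across the excision site.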